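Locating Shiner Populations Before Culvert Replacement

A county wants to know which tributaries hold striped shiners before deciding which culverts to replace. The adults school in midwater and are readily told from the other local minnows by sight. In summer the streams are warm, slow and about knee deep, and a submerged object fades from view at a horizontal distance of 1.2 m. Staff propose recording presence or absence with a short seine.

Snorkeling is the better starting choice. Even near 1 m visibility, observers can detect open-water minnows more reliably than a small seine, and across fairly clear streams the advantage is often twofold or threefold. Netting offers no escape from haze, because its detection also declines with clarity. Added depth, up to roughly 0.4 m, benefits only the snorkeler.

Swim each reach upstream at about 2 m per minute on at least two dates. Applying this expectation to shiners is an extrapolation, so follow some swims with seining and compare how often each finds them.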